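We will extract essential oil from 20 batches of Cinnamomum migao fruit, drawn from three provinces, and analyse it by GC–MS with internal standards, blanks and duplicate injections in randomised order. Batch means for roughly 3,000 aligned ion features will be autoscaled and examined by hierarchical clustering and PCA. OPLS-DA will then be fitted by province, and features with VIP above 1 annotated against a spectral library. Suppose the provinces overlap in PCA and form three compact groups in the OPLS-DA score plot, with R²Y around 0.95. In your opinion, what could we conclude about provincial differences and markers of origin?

Let's start with the dimensions. Our 20 batches span at most 19 independent directions, and we give OPLS-DA 3,000 features plus the province labels. With that freedom, it can usually produce compact groups and R²Y near 0.95 even from shuffled labels. VIP cannot rescue us, because its mean square is one by construction, so some features exceed 1 regardless.

Could handling supply a pattern? Drying loses monoterpenes, hot water and the inlet can rearrange labile terpenoids, and solvents, drying agents, caps and septa can add or retain compounds. Autoscaling magnifies these traces. However, blanks expose most contaminants, and uniform treatment with randomised injections makes a provincial bias unlikely unless the fruit was dried or stored differently. We need no such artefact to explain this plot.

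So we could conclude neither that the provinces differ nor that we have origin markers. PCA overlap suggests that province does not dominate the variation, although smaller differences remain possible. We should collapse fragment ions into compounds, cross-validate by whole batch with scaling and selection inside each fold, and compare Q² and classification accuracy against about 1,000 label permutations. Any surviving candidates then need authentic standards and confirmation in new batches.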